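You learn little by giving a system what it already has. Take shortened mitofusin-2, a protein that forms pairs when supplied with GTP. After routine purification it still holds bacterial nucleotide and is largely paired, so GTP hardly changes it. Strip it in high salt without magnesium, and GTP-driven pairing becomes obvious. Sometimes you must subtract before you add.

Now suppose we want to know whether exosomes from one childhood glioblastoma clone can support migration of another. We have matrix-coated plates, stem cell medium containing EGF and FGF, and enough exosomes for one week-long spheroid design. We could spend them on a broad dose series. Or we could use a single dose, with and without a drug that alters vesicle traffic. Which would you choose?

Notice that the recipients have their own source of the input, and a response already under way is hard to increase. Their exosomes are our bacterial nucleotide. With growth factors on top, migration is probably near its ceiling, and the entire dose series could be misleadingly flat.

Take the second design, using GW4869 to reduce recipient secretion. Find a non-toxic dose, starting around 10–20 µM. Unlike the protein, cells can't be emptied, so measure how far release falls. Give inhibited and vehicle-treated spheroids liposomes or 10 µg/mL of donor exosomes every 48 hours, and ask whether the exosomes bring back the migration that the drug took away.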